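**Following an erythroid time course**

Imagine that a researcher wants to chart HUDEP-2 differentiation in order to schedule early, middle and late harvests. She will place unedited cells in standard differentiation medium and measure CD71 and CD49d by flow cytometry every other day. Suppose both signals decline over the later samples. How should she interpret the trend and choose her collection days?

She should read the decline as advancing maturation. Erythroblasts lose surface transferrin receptor, CD71, and the integrin subunit CD49d as they move through the later stages of differentiation, and this is the basis of routine marker staging.

That interpretation needs more support when heme or iron metabolism is disturbed. HUDEP-2 cells with ALAS2 mutations, for instance, make less heme and show less of both markers than wild type, while their slides reveal a lower proportion of mature cells. Work of that kind calls for morphological counts reported together with the cytometry. Her cells, however, carry no edit and are growing in the ordinary medium. Nothing in the design interferes with heme production or iron handling.

The usual procedure is therefore sufficient. She gates on live single cells, keeps staining and instrument settings constant across days, and plots CD71 against CD49d at each time point. She then takes her early harvest before the decline, her middle harvest during it, and her late harvest when the population has moved into the low region.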